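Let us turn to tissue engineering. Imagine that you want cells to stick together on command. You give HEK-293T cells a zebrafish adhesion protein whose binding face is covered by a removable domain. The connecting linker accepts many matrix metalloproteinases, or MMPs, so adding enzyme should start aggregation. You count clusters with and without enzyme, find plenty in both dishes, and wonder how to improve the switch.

Remember that these cells bring their own enzymes: MMP-2, -11, -15, -16 and -17. They can switch your protein almost fully on. You might reach for marimastat, but expect some activity to survive it. For complete masking, delete all five genes using Cas9, verify the clone by sequencing, and use it for every cell in the dish. Not every laboratory sees the same behavior, so check first with an equally long linker cut by 3C protease. If that stops the premature clustering, your cover works and the host is the likely culprit.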